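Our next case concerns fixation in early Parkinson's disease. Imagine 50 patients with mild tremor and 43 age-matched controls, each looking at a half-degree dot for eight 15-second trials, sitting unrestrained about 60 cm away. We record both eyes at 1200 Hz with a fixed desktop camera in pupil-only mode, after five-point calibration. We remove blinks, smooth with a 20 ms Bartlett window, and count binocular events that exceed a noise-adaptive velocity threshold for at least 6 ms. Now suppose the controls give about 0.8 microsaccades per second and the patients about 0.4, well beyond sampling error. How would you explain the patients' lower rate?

We are tempted to conclude that Parkinson's disease suppresses microsaccades, perhaps through excessive basal ganglia inhibition of the superior colliculus.

First, though, we must ask what an unrestrained head does to the signal. Without a corneal reflection, a fixed camera cannot distinguish eye rotation from head translation. The pupil lies roughly 10 mm from the eye's centre of rotation, so a shift of just 0.1 mm looks like about half a degree, the size of a microsaccade. A 5 Hz tremor of that amplitude produces apparent velocities approaching 20 degrees per second. It passes through our 20 ms smoothing and appears in both eyes. Our adaptive threshold then rises with this background, and real microsaccades go uncounted, mainly in the patients. That could readily halve their measured rate.

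We should compare thresholds between groups, add synthetic microsaccades to each person's traces to measure detection, and record again with head support and corneal-reflection tracking.

Until then, we cannot attribute the lower count to the disease's effect on eye movements, because tremor alone could produce it.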